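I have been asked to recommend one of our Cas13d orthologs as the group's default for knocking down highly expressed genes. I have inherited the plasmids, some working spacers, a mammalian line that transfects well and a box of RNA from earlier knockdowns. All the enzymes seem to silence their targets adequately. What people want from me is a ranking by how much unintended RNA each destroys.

My first impulse is to check that stored RNA for 28S fragments. But that assumes every ortholog has the same appetite for rRNA. DjCas13d can spare it and still upset hundreds of genes, while the gentler hfCas13d sometimes cuts it. Could I at least reject anything that makes fragments? No, because that would build in the same reversal. Watching Cas13 deplete itself is unreliable too.

I need a common bystander, so I will put untargeted mCherry in the same backbone for every enzyme. Each gets its own direct repeat, with shared spacers for our most abundant target and a non-targeting control, in quadruplicate. At 48 hours I will measure knockdown and fixed-exposure fluorescence. My score is targeting over non-targeting signal after background subtraction. Nearest one wins at comparable knockdown, if the ANOVA's enzyme-by-guide interaction backs it.

I must also blot a shared tag in control wells and retest any overabundant loser at a lower dose. Ties go to RNA-seq. The supporting evidence is slim, so I won't promise that this carries over to weak targets or viral delivery.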